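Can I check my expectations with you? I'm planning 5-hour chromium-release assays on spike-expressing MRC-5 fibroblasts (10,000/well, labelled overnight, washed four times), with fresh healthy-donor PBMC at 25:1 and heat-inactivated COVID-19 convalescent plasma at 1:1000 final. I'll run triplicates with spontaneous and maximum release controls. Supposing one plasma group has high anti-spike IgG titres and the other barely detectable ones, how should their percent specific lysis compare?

Chromium escapes when a target's membrane is breached, and over five hours with fresh PBMC that is mostly the work of NK cells, triggered through CD16 by bound IgG. They can also kill some fibroblasts unaided, and plasma might contain antibodies against other things on MRC-5, such as HLA.

Could either blur your comparison? Unaided killing of these fibroblasts is usually modest, and with the same donor's PBMC it sets the same baseline for both groups. Alloantibodies strong enough to matter at 1:1000 should be occasional, with no particular reason to track spike titre. High-titre anti-spike IgG, meanwhile, can still coat the targets at that dilution, whereas barely detectable antibody will be diluted to almost nothing.

So I'd expect clearly higher specific lysis with the high-titre group, and the low-titre group close to the level of PBMC alone. Calculate it as 100 × (experimental − spontaneous)/(maximum − spontaneous). The absolute percentages will depend on the donor and spike expression, but the ordering should hold.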